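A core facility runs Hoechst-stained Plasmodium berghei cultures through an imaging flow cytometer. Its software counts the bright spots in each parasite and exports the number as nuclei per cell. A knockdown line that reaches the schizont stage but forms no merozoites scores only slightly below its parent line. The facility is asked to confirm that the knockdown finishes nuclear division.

1. Why does it matter that these schizonts never segment?

The final nuclear division accompanies segmentation. Chromosomes separate earlier, inside an intact envelope, so one undivided nucleus can give several spots.

2. What should the facility measure?

It should relabel its output "Hoechst foci" and count nuclear bodies on Giemsa smears of the same cultures, comparing knockdown with parent within each stain using identical bins.

3. What would many foci but few Giemsa nuclei mean?

This suggests segregation without the final division. Giemsa can merge crowded nuclei, so confirmation requires envelope imaging.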